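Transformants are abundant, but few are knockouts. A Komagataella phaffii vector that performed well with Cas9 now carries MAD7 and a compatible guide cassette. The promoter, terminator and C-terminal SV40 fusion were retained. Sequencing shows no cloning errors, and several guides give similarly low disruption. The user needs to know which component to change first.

The retained SV40 nuclear localization signal is the clue, because it suits Cas9 but can cost MAD7 tenfold or more in this yeast. Replace it with one C-terminal signal from the host's Set7 protein, using human-codon MAD7. Avoid starting with host codon optimization, which can suppress both editing and colony yield. Since signal and coding sequence interact, test both signals on several gene versions where possible. Using one GUT1 guide, score 40–70 random transformants each for poor glycerol growth, and note yields. Support for Set7 is limited, so verify the winner at other loci.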